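A kidney pharmacologist would naturally assume that phosphate uptake stopped by LC-1 belongs to the transporter NaPi-IIa, the drug's advertised target. But LC-1 stops two related transporters too, so in human kidney membranes one protein gets credit for three.

Enzymologists face similar trouble with valinomycin. It removes the voltage opposing a charge-moving enzyme, which should then accelerate. Yet it can also inhibit the enzyme, hiding the acceleration. In both cases, one drug reaches the measurement by two routes.

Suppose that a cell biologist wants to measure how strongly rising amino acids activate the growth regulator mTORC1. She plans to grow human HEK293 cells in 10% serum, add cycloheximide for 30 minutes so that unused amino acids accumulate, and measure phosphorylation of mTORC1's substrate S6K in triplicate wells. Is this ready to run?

She too is crediting a drug's whole effect to one consequence, although anything else it disturbs upstream gets counted. Halting protein synthesis also stops the replacement of unstable proteins, including NPRL2, part of the GATOR1 brake on mTORC1. Like the extra transporters, its loss could inflate the answer.

Tagged, overexpressed NPRL2 halves in about 15 minutes under cycloheximide. The native protein may last longer, and the size of any bias is unknown, but she cannot attribute activation to amino acids alone. She should withdraw amino acids for 50 minutes in dialyzed serum, restore them for 10, and compare with mock-treated starved cells. If translation must be blocked, she should track NPRL2 throughout.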